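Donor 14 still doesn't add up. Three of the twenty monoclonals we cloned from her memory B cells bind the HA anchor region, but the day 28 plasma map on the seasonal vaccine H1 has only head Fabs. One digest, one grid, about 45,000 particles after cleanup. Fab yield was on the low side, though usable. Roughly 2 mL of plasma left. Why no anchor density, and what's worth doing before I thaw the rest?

My best bet is that anchor antibodies are too scarce in her plasma to show up in this map. Memory B cells and circulating antibody are different compartments, so three of twenty clones needn't mean 15% of the plasma response, especially if the sorting probe favored them. Low Fab yield would compound this if it reduced your Fab excess, because minor specificities drop out first.

Next is the antigen. Anchor binding is sensitive to how the base of HA is presented, including the trimerization domain and its spacing, and rosettes in actual vaccine material can obstruct it. Third is processing, since a small anchor population is easily lost among 45,000 particles aligned on head Fabs.

Before thawing anything, complex one or more of her anchor monoclonals, as Fabs, with the same H1 lot at about threefold molar excess per protomer and make a grid. If they don't bind, switch to a soluble trimer they do recognize, starting with the sorting probe if you used one. If they bind, the antigen is cleared.

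Meanwhile, return to the particles from before cleanup, check that the box and mask leave room below the stem, and run focused 3D classification around the base without imposed symmetry. Look through the rejected 2D classes too, as anchor Fabs give HA an unusual outline.

Then use leftover IgG or Fab in a competition ELISA against a labeled anchor monoclonal, with unlabeled self and a head antibody as controls. Central stem antibodies may also compete, so a positive is only suggestive. Run the Fab on a gel to check for incomplete digestion or degradation.

If there is competition, thaw once, aliquot, and digest about 0.5 to 1 mL. Use roughly 0.5 to 1 mg of Fab per 10 to 15 µg of HA and collect 150,000 particles or more, ideally after depleting with head-only protein. If there is none, save the plasma and report anchor memory without a detectable circulating response.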